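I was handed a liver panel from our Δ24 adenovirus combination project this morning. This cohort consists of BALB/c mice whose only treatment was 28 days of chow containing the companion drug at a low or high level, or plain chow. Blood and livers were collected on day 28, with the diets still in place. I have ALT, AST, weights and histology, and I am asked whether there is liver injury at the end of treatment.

My first thought is whether one collection is enough. After intravenous Δ24 virus it would not be. Capsids can kill Kupffer cells, with an enzyme rise around 12 hours, while viral gene expression in the liver is linked to separate damage at 48–72 hours. I would need blood from both periods.

These animals, though, received only chow and drug. They have no incoming capsids and no viral genes to express. Exposure continued up to collection, and the question concerns the end of treatment, so the day 28 sample is the right one.

I will proceed normally. I will check for haemolysed samples, inspect the distributions and take logarithms if the enzyme values are skewed. Then I will run one-way ANOVA for each enzyme, with Dunnett's test against plain chow. I will report effect sizes with confidence intervals and read them alongside the weights and sections.

When the project reaches virus injections, I will pilot the timing, since labs see different patterns there. This cohort needs no additional bleed.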